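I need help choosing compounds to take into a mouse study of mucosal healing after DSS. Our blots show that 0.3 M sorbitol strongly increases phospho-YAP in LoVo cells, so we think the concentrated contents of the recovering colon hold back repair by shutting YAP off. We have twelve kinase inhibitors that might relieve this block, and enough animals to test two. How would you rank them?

Most people would rank them by how well they suppress that band, but the block may not exist in recovering colon. Its osmotic rise equals only about 0.1 M sorbitol. Whereas 0.2 M and up increases YAP phosphorylation, 0.1 M decreases it and induces target genes via OXSR1, with NLK apparently dispensable.

Retest your premise at 0.1 M for 20 minutes, alongside 0, 0.05, 0.2 and 0.4 M, since evidence is sparse and inconsistent across labs. If phosphorylation falls, rank compounds at 0.1 M by whether they enhance CTGF and CYR61 induction.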